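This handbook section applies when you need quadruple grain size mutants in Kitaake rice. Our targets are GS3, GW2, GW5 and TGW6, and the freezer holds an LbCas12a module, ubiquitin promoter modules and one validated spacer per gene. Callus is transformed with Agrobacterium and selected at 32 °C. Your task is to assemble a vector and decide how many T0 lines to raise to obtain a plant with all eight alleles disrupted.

A hastily built compact array may yield plenty of edited plants but few with all eight alleles hit. Cas12a's self-processing does not prevent this, even with a dedicated promoter and terminal ribozymes.

1. Make four hammerhead-crRNA-HDV units and link them by Golden Gate assembly, because flanking only the whole array gives much poorer editing.
2. Drive these units and the nuclease from separate ubiquitin promoters. Steps 1 and 2 matter most, and only together do they approach complete biallelic editing. A single U6 promoter is a poor substitute.
3. Record each locus as wild type, monoallelic, biallelic or chimeric, and verify digests by sequencing amplicons, since an edited plant may retain an intact allele.
4. On first use, test this build against the compact version with unchanged spacers and at least 30 independent lines each. Findings elsewhere are inconsistent, so our own counts should decide.
5. Take f as the proportion biallelic at all four loci, and raise at least ln(0.05)/ln(1-f) lines thereafter. This gives a 95% chance of recovering one such plant.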